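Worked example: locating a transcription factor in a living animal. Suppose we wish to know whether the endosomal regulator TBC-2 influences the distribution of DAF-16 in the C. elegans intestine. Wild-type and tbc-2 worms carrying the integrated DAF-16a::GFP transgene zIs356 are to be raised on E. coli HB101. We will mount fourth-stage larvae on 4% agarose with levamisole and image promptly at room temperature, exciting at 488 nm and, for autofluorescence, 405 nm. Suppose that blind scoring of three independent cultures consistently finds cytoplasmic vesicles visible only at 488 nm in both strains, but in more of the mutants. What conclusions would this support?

Your signal begins as an overexpressed fusion protein, so the first place it could go astray is through the tag dragging it onto membranes or into clumps. GFP has no membrane-targeting signal, dimerises only weakly and is ordinarily diffuse in the intestine. Both strains also carry the same integrated array. The tag would have to produce vesicle-shaped structures and do so preferentially in the mutant, which is possible but much less likely than localisation through DAF-16. Intestinal GFP alone would test that directly.

Once made, the fusion can remain cytosolic, enter the nucleus, bind membranes or be degraded. Slower degradation in tbc-2 worms might leave fusion protein or cleaved GFP inside endolysosomes. However, acidity largely quenches GFP there, and you also see the vesicles in wild type. This limits claims about which side of the membrane holds the protein more than it threatens the difference in distribution.

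At mounting and imaging, stress can move DAF-16 into nuclei, while gut granules can add green light of their own. Prompt, matched handling leaves little time for the former. Gut granules fluoresce strongly under 405 nm excitation, so they are a poor explanation for structures seen only at 488 nm. The final score then counts animals with detectable vesicles, leaving out the diffuse pool and any faint vesicles.

You can conclude that a pool of DAF-16a::GFP associates with cytoplasmic vesicles in the wild-type intestine, and that losing TBC-2 makes this more frequently detectable. That supports TBC-2 influencing DAF-16 distribution, normally by limiting its vesicular accumulation. Calling the vesicles endosomes would need markers such as RAB-5 or RAB-7, and effects on endogenous DAF-16, nuclear abundance or transcription would need their own measurements.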